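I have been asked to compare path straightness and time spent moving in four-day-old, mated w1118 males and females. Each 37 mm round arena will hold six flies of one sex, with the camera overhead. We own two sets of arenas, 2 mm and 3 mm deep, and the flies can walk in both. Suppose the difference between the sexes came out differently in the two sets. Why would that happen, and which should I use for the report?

I should expect such a disagreement, because having room to walk does not mean walking the same way. Under 2 mm, these flies take less straight paths and spend more time moving in the centre than under 3 mm. Measured against normal variation, the locomotor shift is about one and a half times as large in females. Subtracting one sex from the other will not cancel an unequal shift.

Why females respond more is unsettled. Their larger bodies might leave them more cramped, or the sexes might react differently at any size. I therefore cannot count on size matching to fix it.

The attraction of the shallow set is fewer overlaps and identity swaps, but I can deal with swaps in the analysis. I will keep one sex, genotype and treatment in each arena, average every metric over its six flies, and count each video once. Exchanging two labels within a group barely matters to that average. I lose results for individuals, which the report does not need. If I add measures of who meets whom, I will spot-check them against the footage.

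I will also draw a boundary 3 mm inside the wall and report edge and centre separately, since a single arena-wide figure can hide changes in males' central moving time and spacing.

If something forced me to use the shallow set, I would first film both sexes at both heights in three independent runs, with other conditions matched and each scale calibrated. I would hand-correct a few videos per height and compare straightness, central moving time and overall moving time in raw units. A change in behaviour or the sex gap would send me back to 3 mm without telling me the cause. Confidence intervals excluding important changes would let me stay at 2 mm, though both heights could distort behaviour. Wide intervals would call for more videos.

Nothing forces that here, so I am booking the 3 mm arenas for both sexes.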